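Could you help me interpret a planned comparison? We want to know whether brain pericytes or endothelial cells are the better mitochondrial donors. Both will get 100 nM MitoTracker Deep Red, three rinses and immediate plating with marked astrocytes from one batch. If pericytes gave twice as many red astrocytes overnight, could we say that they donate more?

Your ranking assumes that a tag and the thing tagged always move together. When they separate, cells near a bright source acquire a signal that they haven't earned. Plant biologists see this with an mCherry reporter aimed at the endoplasmic reticulum: a free fraction spreads between root cells and imitates gene expression next door.

Both your donors will shed dye into the astrocytes' existing mitochondria, raising both counts. They needn't shed equally, so you might crown the leakier cell as the better donor. Identical handling doesn't rescue the claim.

Give both about a day in dye-free medium, because rinses mostly remove external dye. Stain the day before, wash five times, keep them attached overnight or preferably for 24 hours, then harvest and wash each pellet twice. For each donor type, also culture astrocytes beneath a 0.4 µm insert of those cells for the full assay. Compare the donors only once both controls are close to unstained background.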